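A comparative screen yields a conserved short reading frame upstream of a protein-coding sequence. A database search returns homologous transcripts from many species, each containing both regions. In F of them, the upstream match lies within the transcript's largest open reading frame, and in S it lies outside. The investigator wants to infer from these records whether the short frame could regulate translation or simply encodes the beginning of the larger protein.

A misannotated N-terminus yields fused records. A regulatory uORF also yields them whenever splicing joins it to the main ORF. Both processes can span distant lineages, so spread cannot separate them.

That leaves frequency, r = F / (F + S), with F + S at least ten. Since true regulators can reach about one quarter, a rejection threshold must lie higher. Compute r for known regulators in your database and place the threshold above them all; plants use 0.3. Protein fragments can also fall just below this empirical line, so candidates there remain undecided and merit experiments.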